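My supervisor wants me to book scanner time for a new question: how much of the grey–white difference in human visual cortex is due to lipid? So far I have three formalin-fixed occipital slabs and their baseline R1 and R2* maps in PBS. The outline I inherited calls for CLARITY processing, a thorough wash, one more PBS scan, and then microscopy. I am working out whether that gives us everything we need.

What would a featureless second scan tell me? Lipid would be gone, but the slabs might also be 1.45 times longer each way, or about threefold larger. Dilution alone would flatten the maps considerably, and returning to PBS would not undo it.

So I need an extra booking before any stain goes on. A soak in 47.5% 2,2′-thiodiethanol (TDE) should bring the slabs back near their initial dimensions and may restore part of the contrast. I will wait for stable volumes and rates, and segment both tissues at every stage to confirm the match.

Taking contrast as white minus grey, I will divide each later value by baseline and subtract the ratio from one. R1 and R2* each get two reported losses, one at matched buffer and one at matched volume.

The rebound is poorly established, and the solvent could contribute to it. I will therefore scan medium vials and inspect decay curves. Offcuts can reveal iron loss or incomplete clearing. Even then, I should avoid calling either figure a pure lipid share.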